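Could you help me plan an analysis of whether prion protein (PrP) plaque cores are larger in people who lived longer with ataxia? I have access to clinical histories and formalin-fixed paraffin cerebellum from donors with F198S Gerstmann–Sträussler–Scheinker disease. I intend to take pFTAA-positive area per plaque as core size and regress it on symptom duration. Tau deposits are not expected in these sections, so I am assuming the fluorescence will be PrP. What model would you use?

Change the measurement before you choose a model. In fixed F198S cerebellum, pFTAA does not light the PrP cores. It lights a rim around them, and so does HS-84. Your regression would relate symptom duration to surrounding material, and no statistical adjustment would turn that into core size.

The lack of tau doesn't rescue the assumption. Amyloid-β (Aβ) coats many of these cores even where there are no freestanding Aβ plaques. It is the probable source of the rim signal, although diffuse PrP occupies that zone as well.

Here is the plan I would follow.

1. Cut sets of three adjacent 8 µm sections from the same cerebellar region in every donor. Code them to hide the clinical history.
2. Stain the central section with thioflavin S, which reveals the cores. This is the change that matters most.
3. Verify those cores on one flanking section. Give it 15 minutes in 88% formic acid at room temperature, followed by BioLegend 3F4 at 1:500. You need a mid-region antibody like this because those directed at the ends of PrP miss the cores.
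4. Stain the other flanking section with NAB228 at 1:200. Thioflavin S binds Aβ too and can fuse rim and core into one object, so you need to see where Aβ lies. This gives its position without proving what either dye binds.
5. Trace verified cores on the thioflavin S image, letting the Aβ map help you leave out rims. Record rims as a separate variable. Don't trace the 3F4 area, which includes diffuse deposits and runs to about twenty times the size per plaque.
6. Calculate a median core area for each donor, since plaques from one brain are not independent observations.

Then plot those donor medians against symptom duration and fit your regression to them, with the rims analysed on their own.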